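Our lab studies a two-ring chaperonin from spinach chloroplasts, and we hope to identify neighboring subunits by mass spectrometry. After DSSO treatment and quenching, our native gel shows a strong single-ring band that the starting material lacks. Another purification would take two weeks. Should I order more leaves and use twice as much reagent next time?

Starting over now could waste intact chaperonin. DSSO-modified rings may part during electrophoresis while remaining paired in solution, so check by size-exclusion chromatography first. Inject treated and untreated samples at similar concentrations in physiological buffer, on a column that distinguishes single rings, double rings and larger assemblies. Digest whatever resolves cleanly at the untreated double-ring position, even if it splits on another gel. Order leaves only if too little survives there. Doubling the reagent will not join rings whose contact lacks suitably placed lysines.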